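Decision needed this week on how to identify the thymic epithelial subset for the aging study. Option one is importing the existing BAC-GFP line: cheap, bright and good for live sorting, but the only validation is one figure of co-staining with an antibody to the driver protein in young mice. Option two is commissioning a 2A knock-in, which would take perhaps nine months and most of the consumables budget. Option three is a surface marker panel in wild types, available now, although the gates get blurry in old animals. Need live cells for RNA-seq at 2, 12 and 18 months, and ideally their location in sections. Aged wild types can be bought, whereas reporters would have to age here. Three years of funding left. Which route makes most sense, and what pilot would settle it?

I'd use the surface panel in purchased wild types, provided it passes a pilot in old animals. The knock-in needs nine months, then breeding, then 18 months of aging, leaving almost no time for analysis. The BAC line could fit the schedule, but you wouldn't know until late whether it stays faithful with age.

Order three or four mice each at 2 and 18 months this week, matched for sex and substrain, and run these checks:

- Digest with Liberase and DNase, enrich by CD45 depletion, and run your panel on live, EpCAM-positive, CD45-negative cells with fluorescence-minus-one controls at both ages.
- Stain an aliquot intracellularly for the driver protein, or use qPCR on sorted fractions, to measure what falls inside and outside the gate.
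- Record yield and RNA quality, since old thymi may need pooling.
- Test the driver antibody or RNAscope with keratins 5 and 8 on sections, which gives you location without a reporter.

Set the pass mark beforehand, for example 85 to 90% purity with similar capture of the subset at both ages. If old gates fail, sort all thymic epithelium for single-cell RNA-seq, which also separates changes in composition from changes in expression. Import the BAC line only if the subset is too rare for that, and validate it at each age. Before relying on its co-staining, check the junction sequence against the antibody's immunogen, since any driver residues left fused to GFP could let the antibody stain the reporter itself.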